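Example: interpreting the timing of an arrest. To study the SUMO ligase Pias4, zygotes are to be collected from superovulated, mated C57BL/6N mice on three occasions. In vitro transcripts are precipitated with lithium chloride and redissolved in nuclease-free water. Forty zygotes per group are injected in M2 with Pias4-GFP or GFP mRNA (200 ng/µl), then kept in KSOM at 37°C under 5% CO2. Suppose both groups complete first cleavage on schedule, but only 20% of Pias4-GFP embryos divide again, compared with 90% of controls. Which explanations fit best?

The best explanation is that excess Pias4 disrupts something required at the two-cell stage, most probably zygotic genome activation.

Timing is the main clue. A mouse zygote completes its first cleavage using maternal RNA and protein, whereas the second depends on the major wave of embryonic transcription at the two-cell stage. Embryos that cannot transcribe therefore typically divide once and stop. Injected mRNA is translated within a few hours, so Pias4-GFP should already be present at first mitosis, and punctual cleavage argues against a general failure of the division machinery. SUMO modification of transcription factors and chromatin proteins is often repressive, giving an excess of this ligase a plausible way to keep early genes silent.

Could injection injury, synthetic RNA or GFP have caused the arrest? If so, the controls should also have stalled, since they received the same injection, RNA concentration and culture conditions. At equal mass, the shorter GFP transcript actually supplies roughly two to three times as many molecules. Yet about 36 of 40 controls divided again, compared with 8 of 40 Pias4-GFP embryos. Those shared treatments cannot account for that gap, and the arrest can be attributed to the Pias4 portion of the construct.

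The next best explanation is that excess Pias4 disturbs replication or DNA damage signalling and triggers a checkpoint in the second cycle. Measuring transcription helps separate these mechanisms. Failed genome activation predicts reduced ethynyl uridine incorporation and lower levels of two-cell transcripts such as Zscan4 and MERVL in age-matched embryos, while a primary checkpoint arrest should leave their onset largely intact. A ligase-inactive Pias4 would show whether SUMO transfer is required. As it stands, Pias4 overexpression arrests most embryos at two cells, just when their own genome must take over.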